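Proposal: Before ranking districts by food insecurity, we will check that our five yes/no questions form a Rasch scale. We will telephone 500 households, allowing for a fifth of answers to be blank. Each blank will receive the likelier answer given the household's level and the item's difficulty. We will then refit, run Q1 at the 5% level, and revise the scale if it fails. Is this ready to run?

Review: Some of the entries being tested will be best guesses computed from the other entries. A probabilistic model expects unlikely outcomes to turn up at a certain rate, and best guesses never supply them. The table becomes too orderly, which a fit test can detect as readily as disorder.

Here, households with a 70% chance of saying yes will be assigned yes every time. The smooth response curve becomes a step, and refitting does not absorb it. With a fifth of answers filled, expect Q1 to reject a true model more often than not, even if the blanks fall entirely at random. You could end up rewriting a sound scale.

Please change that step before starting. Fit the observed answers by marginal maximum likelihood, leaving the blanks empty. False rejection then stays much nearer the nominal level, at roughly one in ten. If you need a full table, draw yes with its Rasch probability, and do so only for households that answered at least three items. Keep the others' observed answers, and report difficulties from the unfilled fit.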